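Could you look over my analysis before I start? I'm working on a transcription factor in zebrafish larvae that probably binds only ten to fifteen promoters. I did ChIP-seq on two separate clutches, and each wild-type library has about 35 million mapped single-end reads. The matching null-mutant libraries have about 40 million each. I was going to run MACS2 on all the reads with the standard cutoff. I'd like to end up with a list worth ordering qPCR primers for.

Your plan is sound. With so few sites, I would worry if the ChIP were around ten or more times deeper than the mutant. MACS2 can then drop real peaks, and it helps to call random subsets near the control's depth. Your 35 and 40 million reads are already comparable, so keep them all.

First, estimate fragment length by strand cross-correlation. Then call each clutch against its mutant control at q = 0.05, supplying the zebrafish effective genome size. If MACS2 finds too few peaks to build its model, use `--nomodel --extsize` with your estimated length.

Next, keep the peaks supported by both clutches, and check in a browser that the mutant lacks enrichment there. Look around related genes as well, noting any faint, uncalled candidates separately. Having under 1% of reads in peaks would be unsurprising for this factor.

Finally, design primers across the summits and at a couple of unbound regions, and run ChIP-qPCR on fresh wild-type and mutant larvae.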